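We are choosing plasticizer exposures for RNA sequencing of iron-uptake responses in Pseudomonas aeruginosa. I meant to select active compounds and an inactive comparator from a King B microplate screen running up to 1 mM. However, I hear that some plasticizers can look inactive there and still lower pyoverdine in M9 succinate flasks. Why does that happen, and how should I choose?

The cause has not been established. Flasks might aerate cultures better, or they might disperse poorly soluble compounds that plastic wells absorb or allow to separate. The discrepancy itself is real in at least one strain, with flask reductions of roughly 20–80%, so your supposedly inactive comparator could be active.

Retest plate negatives at 1 mM in M9 succinate, shaking Erlenmeyer flasks filled to a tenth of their volume. Measure supernatant A405 per culture A580 against solvent controls. Choose exposures and comparator from flask results, and harvest RNA under those same conditions.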